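Identifying the inhibitor when antagonism depends on siderophore genes

In a fluorescent pseudomonad on low-iron agar, disrupting pyoverdine synthesis or adding iron can abolish antagonism even though pyoverdine alone does not explain it. Cells can make normal amounts of this siderophore with no detectable antimicrobial activity. The usual mutant and iron tests can therefore credit the wrong compound, so test purified pyoverdine before naming it. Iron suppression is not independent confirmation, because iron represses the same pathway.

Bench experience is that such a producer's purified pyoverdine only weakly inhibits Gram-positive bacteria, whereas colonies also inhibit some Gram-negatives. This is not a like-for-like comparison, since dose, production medium and assay conditions could also explain the gap.

Highly hydrophobic culture fractions inhibit on their own. The likely reason the mutants lose activity is that a separate antimicrobial depends on the pyoverdine pathway, possibly through shared machinery or signalling. Alternatively, the mutants may be too iron-starved to produce it.

Anyone naming a siderophore as the inhibitor needs to apply it purified, at the producer's level, alone and beside the biosynthetic mutant. Credit iron sequestration if it reproduces the zone alone and iron loading removes that effect.

1. Bind pyoverdine from filtered, iron-poor casamino acid culture supernatant to methanol-activated, water-rinsed C18. Wash with water, elute with 70% acetonitrile, remove the solvent and check purity by HPLC.

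2. Run the check with the original agar and indicator, including iron-loaded and solvent controls. If inhibition appears only beside the mutant, investigate growth rescue, signalling and synergy.

3. Measure pyoverdine and activity in regulatory mutants and in different low-iron media, such as M9-glucose and casamino acids, comparing extracts on the same agar. Abundant pyoverdine without activity shows that it is insufficient, although it may still contribute.

4. If pyoverdine alone does not reproduce the zone, fractionate wild-type and mutant cultures in parallel. One workable method is to extract supernatant with 0.4 volumes of ethyl acetate, then run reversed-phase HPLC with a hold at 100% acetonitrile, since active compounds may elute only there. Assay every fraction and the aqueous phase. Yields can be below a milligram per litre.

5. Delete other candidate pathways, such as lipopeptide synthesis. A smaller but persistent zone suggests several contributors.

This pattern holds for Pseudomonas putida W15Oct28 against susceptible P. aeruginosa on iron-poor minimal medium. Check before relying on mutant and iron tests for other producers or siderophores. Siderophores often do inhibit by withholding iron, and deletions remain the right way to show that a gene is needed.

By default, report that inhibition requires the biosynthetic gene and low iron, and leave the inhibitor unnamed until a purified compound reproduces the effect at realistic levels.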